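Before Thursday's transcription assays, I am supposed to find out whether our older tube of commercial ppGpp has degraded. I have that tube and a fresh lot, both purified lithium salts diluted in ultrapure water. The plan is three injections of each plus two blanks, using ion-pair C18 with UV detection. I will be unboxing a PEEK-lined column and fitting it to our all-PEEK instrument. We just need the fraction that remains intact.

Could the column distort this? ppGpp can split after a few dozen injections of cell extract, apparently from divalent metal buildup, which is why extract work needs routine washes with 50 mM EDTA at pH 8.0. But I have purified material, unused packing and a metal-free flow path, so there is no meaningful source of buildup. I'll equilibrate normally, run the eight injections and divide the ppGpp area by the total nucleotide area for each lot. Extra nucleotide peaks confined to the older tube can reasonably be read as degradation.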